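When does "it makes little difference" stop being true? Nitric oxide hardly shields gut bacteria from a penicillin-like antibiotic in rich broth, yet protects them strongly on a lean glucose diet. It blocks respiration, and well-fed cells probably have other ways to maintain the membrane energy that killing requires. A factor tested with capacity to spare is easily underrated.

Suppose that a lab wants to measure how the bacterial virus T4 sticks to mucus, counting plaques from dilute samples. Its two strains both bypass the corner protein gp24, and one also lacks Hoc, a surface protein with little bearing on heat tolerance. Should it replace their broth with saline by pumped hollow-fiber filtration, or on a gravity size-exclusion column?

Here too, a reassurance comes from conditions unlike those of use, and may miss a need that arises only there. The heat test corresponds to rich broth, and the pump to the lean diet: under flow, Hoc may become a necessary brace. A lab expecting equal yields could even mistake missing plaques for poor sticking.

Although the evidence is slim and the mechanism unproven, T4 lacking both proteins can lose infectivity in hollow fiber. The column is the better choice. Run Sepharose 4B in the final saline, collect the early, void-volume peak and titer it before use. Pump this strain only after repeated small trials beside wild type recover enough infectious phage, judged by multiplying titer by volume before and after.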